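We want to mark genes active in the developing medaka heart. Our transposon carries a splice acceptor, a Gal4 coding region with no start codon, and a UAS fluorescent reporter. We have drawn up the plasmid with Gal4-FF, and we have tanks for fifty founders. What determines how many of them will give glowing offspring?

Fluorescence arises when Gal4 is translated as part of a trapped protein. Signal therefore depends on host expression, the activity that survives fusion, and activator strength. You control only the last. Attenuated Gal4-FF probably leaves most insertions below detection, so fifty founders could yield nothing. Default to Gal4-VP16, whose overexpression toxicity has not been evident in such fusions. The evidence comes from one zebrafish backbone, so check in medaka: inject both versions with transposase and image them at the same age and settings. If Gal4-FF is dimmer, drop it before raising founders.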